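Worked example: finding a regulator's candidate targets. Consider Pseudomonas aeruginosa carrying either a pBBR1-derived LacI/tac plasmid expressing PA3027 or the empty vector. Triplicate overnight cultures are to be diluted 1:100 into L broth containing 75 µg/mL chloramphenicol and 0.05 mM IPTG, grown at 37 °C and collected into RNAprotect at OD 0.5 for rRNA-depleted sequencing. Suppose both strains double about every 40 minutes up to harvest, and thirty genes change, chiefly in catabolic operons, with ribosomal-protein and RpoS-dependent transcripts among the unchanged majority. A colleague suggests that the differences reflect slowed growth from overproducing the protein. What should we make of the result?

Overproducing a protein can alter transcription by diverting resources and slowing growth, which typically lowers ribosomal-protein transcripts and raises RpoS-dependent ones. For that to explain this result, the PA3027 strain would have to be growing more slowly. Yet both strains double every 40 minutes, are harvested at the same density, and show no difference in either set of transcripts. They also share the vector backbone, chloramphenicol and IPTG.

Slowed growth therefore does not account for the changes. The thirty genes are candidate members of the PA3027 regulon, whether directly or indirectly controlled, and their concentration in catabolic operons suggests a role in regulating nutrient use.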